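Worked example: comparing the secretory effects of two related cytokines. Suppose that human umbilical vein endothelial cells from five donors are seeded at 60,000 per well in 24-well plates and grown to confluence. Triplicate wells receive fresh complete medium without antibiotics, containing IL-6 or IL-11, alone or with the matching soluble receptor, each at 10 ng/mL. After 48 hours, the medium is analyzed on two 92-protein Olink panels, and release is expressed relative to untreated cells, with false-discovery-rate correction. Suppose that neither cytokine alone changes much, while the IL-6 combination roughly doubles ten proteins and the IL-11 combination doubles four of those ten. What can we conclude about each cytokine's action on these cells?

Both cytokines can stimulate these cells when their soluble receptor is available, a route called trans-signaling. At the dose tested, IL-6 produces the broader secretory response, and IL-11 reproduces part of it.

Each cytokine must bind its own alpha receptor before it can activate the shared signaling subunit, gp130. Endothelial cells have plenty of gp130 but little of either alpha receptor, which explains why the cytokines do little alone. The soluble receptor supplies the missing piece, and the shared use of gp130 explains why the responses overlap.

Since no wells received receptor alone, could the receptors be responsible? They would need to signal independently, but they do not appreciably activate gp130 without a ligand. They could capture cytokine made by the cells, and these cells do release IL-6. However, that would still be IL-6 trans-signaling, and the cells' contribution, roughly a nanogram per milliliter or less, is small beside the 10 ng/mL added. The soluble IL-11 receptor does not use IL-6, so its effect cannot be explained that way. The interpretation therefore holds for both pairs.

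Of the proteins measured at 48 hours, four respond to either pair and six more respond detectably only to the IL-6 pair. Those six need not be exclusive to IL-6, since a weaker signal through the same pathway would also give a shorter list. IL-6 trans-signaling is the more effective stimulus under these conditions.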